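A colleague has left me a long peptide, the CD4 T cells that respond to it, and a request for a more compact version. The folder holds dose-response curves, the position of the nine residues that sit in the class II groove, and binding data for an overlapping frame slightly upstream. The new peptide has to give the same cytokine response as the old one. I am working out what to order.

A quick cut to two residues before the core would treat the outer flank as dispensable, and could leave me with a severalfold weaker stimulus. Those outer residues can support my epitope even while belonging to another frame, and glycine stand-ins recover only part of their effect. I will therefore keep four native residues ahead of the core, accepting the overlap. Support for this default is narrow, and some epitopes do suffer competition, so I will titrate shorter versions beside the parent and switch only if potency and plateau repeatedly hold.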